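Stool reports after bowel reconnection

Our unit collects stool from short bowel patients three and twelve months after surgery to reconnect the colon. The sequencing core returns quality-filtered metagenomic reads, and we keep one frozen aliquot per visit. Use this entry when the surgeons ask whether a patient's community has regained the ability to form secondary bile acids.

The customary approach accepts a majority of bai genes as proof, but baiA, baiB, baiCD, baiF and baiH can coincide in patients with scarcely any secondary bile acids, probably through homologs in other bacteria.

1. Load Bai references from Clostridium scindens, Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8 and Eubacterium sp. c-25, plus decoy homologs. Smaller panels overlook real carriers.
2. Begin with two independent fragments per gene at 80% identity over 30 residues. Do not compensate for missing references by relaxing this, since baiE-like genes also occur outside complete operons.
3. Tabulate each gene by visit, because totals hide nonspecific hits.
4. Report baiE plus baiG or baiI as positive, checking that the common five accompany them. Report absence of all three markers as negative, whatever else is abundant.
5. Flag the remainder and review their alignments. When forced to choose, follow baiE, because producers need not carry baiG or baiI.
6. Qualify shallow negatives and assay bile acids in selected aliquots. Short genes such as baiE are easily missed, and this rule is still tentative.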